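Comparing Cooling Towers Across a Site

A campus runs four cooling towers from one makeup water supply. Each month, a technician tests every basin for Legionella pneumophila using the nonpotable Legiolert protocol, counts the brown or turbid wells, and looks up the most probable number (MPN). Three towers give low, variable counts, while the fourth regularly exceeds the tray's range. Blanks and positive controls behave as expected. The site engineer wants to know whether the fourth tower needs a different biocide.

A changed well shows growth without establishing its identity. Other bacteria can give the same signal, and if they colonize one basin, they can fill its trays month after month while a neighboring basin gives true positives. Controls and dilutions cannot distinguish these cases. Therefore, confirm wells from every tray before discarding it, reporting a number or assessing the biocide. Required safety responses should continue in the meantime.

1. Collect about one liter from each basin. Set up the tray and concentrate the surplus for qPCR and plating on buffered charcoal yeast extract (BCYE) agar.
2. Decide how many wells to test. When all n confirm, the one-sided 95% lower bound on the true-positive fraction is 0.05^(1/n), which is 55% for five and 74% for ten.
3. Select positive wells at random, including both sizes. Sample them under BSL-2 containment and run PCR specific for L. pneumophila.
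4. If all confirm, report the MPN and the number tested. If any fails, test the other positives and recalculate from the confirmed large and small wells, or declare the tray unquantifiable. Multiplying the MPN by the confirmed fraction is invalid, because MPN is nonlinear and a full tray supplies only a lower bound.
5. Streak PCR-negative wells onto BCYE and retest the colonies. Identify recurring interferents by 16S rRNA gene sequencing.
6. Compare each basin's trays with its plates and qPCR. Full trays with negative plates and occasional qPCR detections point toward interference. Positive qPCR with negative culture may instead reflect dead or nonculturable cells.

Base the biocide decision on confirmed counts alone. Where trays are gone, mark the results presumptive and sample again. Finding false positives does not show that a tower is free of L. pneumophila, and one basin's error rate cannot correct another's. Less frequent confirmation may be reasonable once a basin's positives consistently confirm under stable conditions.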